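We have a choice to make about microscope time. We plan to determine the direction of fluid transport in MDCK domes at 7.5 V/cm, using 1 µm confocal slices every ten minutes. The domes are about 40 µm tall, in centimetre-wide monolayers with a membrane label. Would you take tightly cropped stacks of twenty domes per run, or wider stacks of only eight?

Most people would ask about axial resolution, but forty slices through a dome are ample for telling growth from shrinkage. I'd think instead about what lies outside the crop, because you are measuring a small part of a connected system and stimulating all of it. Changes elsewhere can then be transmitted to that part and pass for a local response. Sampling more parts doesn't help when they all share the bias.

In this case the field causes the whole monolayer to migrate. Domes caught in that movement deflate, probably because the junction between dome and flat sheet fails. Twenty cropped movies would give you a convincing case for outward transport, with little view of the motion that undermines it.

Take the eight wider stacks, and stop the migration as well, since watching it only reveals the problem. When the sheet is stalled, the response changes sign and domes fill, pointing to inward transport.

Use LY294002 to inhibit PI3K partially, titrating on flat monolayers at your field. Roughly 25 µM should bring them to rest, whereas 50 µM can reverse them. Remove any silicone stencils, allow an hour's preincubation, and keep the dose constant during perfusion. Include field and sham runs with and without drug. Then use those wide margins to measure local velocity, choose a threshold from the shams while blind to volume, and compare only the stationary stimulated domes with stationary drug-treated shams.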